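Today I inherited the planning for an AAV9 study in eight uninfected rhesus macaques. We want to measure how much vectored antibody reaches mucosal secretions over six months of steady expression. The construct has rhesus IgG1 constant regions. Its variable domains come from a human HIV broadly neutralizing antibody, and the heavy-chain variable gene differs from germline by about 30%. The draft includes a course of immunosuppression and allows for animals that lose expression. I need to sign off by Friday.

Anti-drug antibodies (ADA) against vectored antibodies tend to be greater when the variable domains are far from germline. That is why the poor record of HIV antibodies can mislead someone delivering an ordinary, lightly mutated mouse monoclonal. For such an antibody, I would first pilot unchanged variable domains on rhesus IgG1-LS, in intramuscular AAV9 with miR-142 target sites and no immunosuppression.

Mine, however, is an HIV antibody about 30% away from germline. It belongs to the very class that often vanishes within weeks, so that record is the right basis for planning. Rhesus constant regions leave all those mutations in place. I will keep the draft's precautions and proceed as usual.

1. I will screen for AAV9 neutralizing antibodies, enroll seronegative animals, and bank baseline serum and secretions.
2. I will confirm that the construct expresses well and that its product binds antigen.
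3. I will settle the immunosuppressive course and its safety monitoring with our veterinarian. Our endpoint is antibody distribution, so disturbing lymphocytes costs us less than it would in a study of their function.
4. I will retain the allowance for lost expression, because immunosuppression does not guarantee persistence.
5. I will measure serum antibody and ADA weekly for two months and every two weeks afterward, returning to weekly sampling when the drug is withdrawn.
6. I will read those measurements together. A small ADA rise with stable antibody calls for continued observation, whereas rising ADA with collapsing antibody points to immune clearance.
7. I will pair each secretion sample with serum from the same day and report all animals, noting which lost expression and which samples were collected on treatment.

The draft's caution fits this antibody, and I will approve it.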